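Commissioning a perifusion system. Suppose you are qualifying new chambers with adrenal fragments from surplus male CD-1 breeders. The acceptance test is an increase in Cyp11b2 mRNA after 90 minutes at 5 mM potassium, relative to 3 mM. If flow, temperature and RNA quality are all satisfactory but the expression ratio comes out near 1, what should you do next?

Check the tissue source before rebuilding anything. Male mouse fragments show no detectable induction at 5 mM even in a working system, while female fragments roughly double the transcript. This is known for young C57BL/6 mice and is unconfirmed for other strains and ages, so your breeders' flat result cannot by itself condemn the chambers.

Repeat the test under conditions known to work. Use eight-week-old C57BL/6 females fed overnight on chow below 0.02% potassium. Quarter the defatted adrenals and perifuse at 0.15 mL/min and 37°C with carbogen-gassed medium. Allow 30 minutes of equilibration and 60 minutes of vehicle at 3 mM. Then switch one gland from each animal to 5 mM for 90 minutes, leaving its mate unchanged. Calculate 2^(−ΔΔCt) within each pair. To learn whether your breeders are usable, run some alongside and evaluate them separately.

If the females also stay flat, investigate the dissection, medium and apparatus. If they shift by about one cycle, accept the chambers and use such females for future performance checks.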